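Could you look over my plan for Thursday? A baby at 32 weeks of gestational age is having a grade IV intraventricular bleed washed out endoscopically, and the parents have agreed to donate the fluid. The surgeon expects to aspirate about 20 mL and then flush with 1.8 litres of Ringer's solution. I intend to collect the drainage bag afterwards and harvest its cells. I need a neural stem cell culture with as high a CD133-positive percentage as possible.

Ask for that opening 20 mL instead. It should be drawn gently, before flushing starts, into a syringe that is then capped and labelled. Centrifuge it by itself for 10 minutes at 370 × g and plate it with nothing from the bag added. The bag looks more generous, but relying on it could cut your CD133 percentage by more than half, and three passages will not make that up. This advice rests on few infants, so keep a separate flask from the bag and stain both at passage 3.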